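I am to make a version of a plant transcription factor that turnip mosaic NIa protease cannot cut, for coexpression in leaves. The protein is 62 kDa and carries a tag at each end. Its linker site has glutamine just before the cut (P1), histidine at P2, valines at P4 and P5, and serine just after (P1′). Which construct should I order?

I want a tiny edit to produce a complete loss. But things disabled so economically often keep some function, which a strong stimulus exposes. Mouse cells whose damage regulator p53 is restrained by large T protein still switch on its targets under sustained DNA damage, probably because enough p53 escapes.

My restraint would be the customary alanine at P1, and my strong stimulus is overexpressed protease. If cutting continued unnoticed, I might call its consequences independent of cleavage.

For NIa, that single mutant can indeed be cut. The likely explanation is a slide one residue upstream, making the P5 valine into P4 and the introduced alanine into P1′, both favoured. My site fits.

I'll order alanines at both P2 and P1, after scanning two residues each way for any other valine at P4 paired with a small P1′. Support comes from just one protein, so I'll run wild type, single and double against active and inactive protease, looking for fragments with both tags.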